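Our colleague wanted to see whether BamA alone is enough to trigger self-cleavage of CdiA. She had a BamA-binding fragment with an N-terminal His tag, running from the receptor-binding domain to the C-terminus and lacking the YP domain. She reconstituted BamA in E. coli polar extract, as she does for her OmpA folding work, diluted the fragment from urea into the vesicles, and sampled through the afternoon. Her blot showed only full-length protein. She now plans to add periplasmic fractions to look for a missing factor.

She should repeat the experiment in DMPC (14:0 PC) before looking for another factor. Polar extract supports BamA-catalysed barrel folding, but CdiA appears only to dock on BamA and then insert itself, without using BamA's gating action. Her folding experience therefore does not transfer, and a blank is expected in extract even with good proteins. Extract also lacks lipopolysaccharide, so it is less native than it sounds.

The lipid requirement is narrow. Saturated C10 to C14 phosphatidylcholines support cleavage, and DMPC does so best. She should expect none in longer or unsaturated PC, or in short-chain PE or PG. The repeat goes as follows.

1. Mix 40 µl of sonicated aqueous DMPC at 20 mg/ml with 200 µl of 10 µM BamA in Tris-buffered saline, pH 8, with 0.03% dodecyl maltoside. Make a matching batch without BamA.
2. Leave both on ice for five minutes, add 8 ml of detergent-free buffer, and chill for 30 minutes.
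3. Spin at about 250,000 × g for two hours, resuspend in 200 µl, and sonicate briefly until translucent.
4. Combine about 2.5 µM reconstituted BamA with 1 µM CdiA freshly diluted from urea. Sample over four hours at a steady 25 °C, since DMPC melts near 24 °C.
5. Blot for the tag and calculate cleaved/(cleaved + uncleaved).

She need not fear that a thin PC bilayer will make the receptor dispensable. She can expect about a tenth to cleave in empty liposomes and roughly 70% or more with BamA. A receptor-binding mutant should fall near that background, and a cleavage-site mutant should remain intact. If cleavage stays weak, she should pellet the vesicles and wash them with carbonate to check insertion, which should reach about four-fifths within half an hour.

Success would show that BamA suffices for this fragment in DMPC, leaving its behaviour in lipopolysaccharide-containing membranes open.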